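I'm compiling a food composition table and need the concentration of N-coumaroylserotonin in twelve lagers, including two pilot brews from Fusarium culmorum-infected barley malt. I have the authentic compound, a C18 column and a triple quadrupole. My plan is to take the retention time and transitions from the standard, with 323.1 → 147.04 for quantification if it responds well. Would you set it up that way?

Fix the retention window and transitions from your authentic standard, as planned. Trouble arises when someone wants to follow the infection-associated m/z 323.14 feature and assumes it is N-coumaroylserotonin. In small-scale lager from heavily inoculated barley, that feature is an isomer, eluting elsewhere and giving 131.05 instead of 147.04. Your table calls for N-coumaroylserotonin itself, so the standard is exactly your analyte, and leaving out the isomer is correct. Calibrate in the normal way, integrate the peak that matches the standard in retention and fragments, and use 323.1 → 147.04 for all twelve lagers.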